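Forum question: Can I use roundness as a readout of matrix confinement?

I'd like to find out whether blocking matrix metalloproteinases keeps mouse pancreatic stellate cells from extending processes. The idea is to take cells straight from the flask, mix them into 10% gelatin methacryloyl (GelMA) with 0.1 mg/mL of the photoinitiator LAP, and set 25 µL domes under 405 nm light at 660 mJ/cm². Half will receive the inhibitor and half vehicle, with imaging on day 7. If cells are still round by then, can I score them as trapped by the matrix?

Best answer: Many of those round cells would be dead. At gel-setting doses, LAP combined with 405 nm light kills mouse and human pancreatic stellate cells and stops their proliferation, even with no gel around them. Your vehicle group would be injured too, leaving little spreading for the inhibitor to block.

Give both groups the antioxidant N-acetylcysteine (NAC) before you harvest them.

1. Make a 1 M NAC stock in water (163 mg/mL), bringing it to pH 7 with sodium hydroxide.
2. Dilute it to 5 mM in culture medium and leave it on the cells for two hours at 37 °C. Resist adding extra, since growth recovers less well at 25 mM.
3. Rinse three times with phosphate-buffered saline, detach the cells and spin them down.
4. Take up the pellet at one million cells/mL in complete medium with 10% GelMA and 0.1 mg/mL LAP.
5. Cast and cure without delay, using 5.5 mW/cm² for 120 seconds.
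6. Feed with ordinary medium plus your inhibitor or vehicle.

The domes will still set. Without inhibitor, pretreated pancreatic stellate cells survive better, turn star-shaped and link into networks within a week. Some still die, so leave dead cells out of your shape scores.

On the first run, cast extra vehicle domes with and without pretreatment. Stain for live and dead cells on days 1 and 7, and record cell number and shape as well, because an injured cell can stain as live yet fail to divide. Should both sets do badly, test cells without gel under four conditions: no exposure, light only, LAP only and both. If only the combination harms them, try prompt washing or gentler curing and recheck. If all four grow normally, examine your gel and handling.

The benefit hasn't been established past one week, so keep your day 7 endpoint and compare inhibitor with vehicle among living, pretreated cells.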